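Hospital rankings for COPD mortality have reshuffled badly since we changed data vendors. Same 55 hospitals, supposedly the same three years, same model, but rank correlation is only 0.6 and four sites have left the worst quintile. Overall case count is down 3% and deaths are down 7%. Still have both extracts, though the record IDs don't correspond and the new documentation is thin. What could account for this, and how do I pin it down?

Most likely the vendors define the cohort or episode differently. If this is simple record loss, the missing cases died at over twice the average rate, so look for a high-risk group. In order, I'd suspect:

1. Case selection has changed, dropping palliative patients or those with respiratory failure or pneumonia as principal diagnosis and COPD secondary. Apply your own definition to both extracts.
2. Transfers are merged or attributed differently, moving deaths between hospitals. Rebuild episodes under one rule.
3. Deaths are captured differently, through disposition mapping or incomplete final months. Compare disposition codes and monthly counts.
4. Fewer diagnosis fields or different present-on-admission flags have altered expected deaths. Restrict both to the same fields.

Start by comparing cases, observed deaths and expected deaths for each hospital, especially those four. If crude rates moved, pursue the first three causes. If only expected rates moved, pursue the fourth.

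Then match records on hospital, admission and discharge dates, age and sex, and inspect the unmatched deaths. Rerun the model on matched records alone, where any remaining disagreement must come from field contents. Send the vendor 20 discrepant examples, and if that fails, check against a couple of hospitals' own records.

Bootstrap the ranks too. Closely bunched hospitals reshuffle on a handful of deaths, so a funnel plot may serve better than quintiles.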